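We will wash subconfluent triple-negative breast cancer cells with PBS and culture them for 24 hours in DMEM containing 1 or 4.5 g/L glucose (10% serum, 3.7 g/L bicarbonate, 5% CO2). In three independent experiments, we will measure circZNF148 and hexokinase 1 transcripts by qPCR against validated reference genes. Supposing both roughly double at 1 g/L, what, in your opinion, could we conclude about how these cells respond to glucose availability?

My first question is whether the low-glucose cells could be dying, so that the doubling reflects stress or selective survival. But 1 g/L is about 5.5 mM, a normal blood concentration, and the cells still have serum and, in complete DMEM, glutamine. They would have to nearly exhaust the glucose to be in trouble. I roughly estimate that half a million cells in 2 mL would use 2 to 5 of the 11 µmol available in a day. Substantial death is therefore unlikely in subconfluent cultures, and the PBS wash is common to both arms.

I also wonder about osmolarity, since the media differ by about 20 mOsm. That is only around 6%, making it an unlikely cause of a doubling.

So I'd conclude that these cells respond to glucose availability, holding about twice as much circZNF148 and hexokinase 1 RNA after 24 hours at 5.5 mM as at 25 mM. I'd describe that as physiological versus high glucose, since it isn't starvation and could equally be phrased as suppression by high glucose. It is consistent with metabolic adaptation, but showing that the circRNA regulates hexokinase 1, or that glycolysis changes, would take knockdown, protein and flux measurements.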